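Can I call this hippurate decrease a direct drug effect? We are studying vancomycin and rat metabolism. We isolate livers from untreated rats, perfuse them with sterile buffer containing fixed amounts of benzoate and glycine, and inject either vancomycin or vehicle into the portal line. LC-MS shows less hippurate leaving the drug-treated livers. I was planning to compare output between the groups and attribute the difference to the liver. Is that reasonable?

Yes. Attribution gets difficult in intact rats dosed repeatedly, where even injected vancomycin may affect gut bacteria and reduce the supply of hippurate precursors. Your livers come from untreated donors, have no intestine attached and receive a fixed benzoate supply, so that explanation is unavailable.

Go ahead as planned. Multiply outflow concentration by flow rate, divide by liver mass, and compare drug with vehicle, counting each liver as one replicate. With the usual viability and assay checks, a reliable difference is a direct effect on your liver preparation.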